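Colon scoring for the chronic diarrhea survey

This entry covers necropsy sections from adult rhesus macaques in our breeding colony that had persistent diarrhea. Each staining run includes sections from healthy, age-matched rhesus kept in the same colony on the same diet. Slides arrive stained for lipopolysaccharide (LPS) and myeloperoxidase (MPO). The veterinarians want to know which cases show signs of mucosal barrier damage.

The usual approach is to flag staining above the healthy reference range. Its flaw is that the range does not transfer between species, so a rhesus cutoff would flag healthy African green monkeys with intact epithelium. This survey compares rhesus with rhesus, so that flaw does not apply. Score as usual.

1. Capture 9–12 lamina propria fields per animal at 200×, with the slide labels hidden. Multiple fields even out patchy staining, and blinding keeps the history from guiding your choice.
2. Calculate 100 × positive area / tissue area for each marker. This corrects for fields that contain different amounts of tissue.
3. Average the fields for each animal, because fields from one colon are not independent cases.
4. Compare each case with the healthy animals in its run. They show normal variation under the same staining conditions, and should have almost no MPO-positive cells.
5. Report clear increases in both markers as evidence of barrier damage, because in rhesus these are useful signs of microbial entry and inflammation.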